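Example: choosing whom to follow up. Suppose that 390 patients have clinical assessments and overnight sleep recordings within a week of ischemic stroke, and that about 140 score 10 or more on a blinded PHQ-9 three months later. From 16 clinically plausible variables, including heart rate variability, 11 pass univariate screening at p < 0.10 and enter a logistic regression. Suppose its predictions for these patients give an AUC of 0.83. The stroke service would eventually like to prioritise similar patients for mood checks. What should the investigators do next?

They should take the model forward, completing a routine internal validation and then testing it in new stroke patients. Its discrimination is promising, and an AUC of roughly 0.80 is a reasonable expectation in similar patients.

Because the same patients were used to build and assess the model, some of the 0.83 reflects chance patterns. That share would be large if there were few cases, many candidate variables or little real signal. Here there are about 140 cases for 16 plausible candidates, or nearly nine per variable, counting those that were dropped. Screening adds some optimism, but 11 variables passed where chance alone would admit one or two, so it was hardly picking a few lucky winners from noise. A simple logistic regression with these numbers should overstate its AUC by roughly 0.02 to 0.03, which would not alter the decision to proceed.

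The investigators can put a figure on this by repeating both the screening and the fitting in several hundred bootstrap samples. They should report the corrected AUC and use the calibration slope to shrink the coefficients slightly. They can then fix the model and apply it to the next cohort, checking that predicted risks match observed rates. The service should choose a threshold according to how many mood checks it can offer and how many patients with a PHQ-9 of 10 or more that threshold would capture.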